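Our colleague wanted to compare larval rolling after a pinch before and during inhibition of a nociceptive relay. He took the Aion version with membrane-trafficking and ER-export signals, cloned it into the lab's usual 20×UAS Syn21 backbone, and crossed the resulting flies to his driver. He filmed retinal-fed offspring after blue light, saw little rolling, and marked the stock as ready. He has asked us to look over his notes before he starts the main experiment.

The stock is not yet validated, because those larvae might roll poorly without light. Trafficking-enhanced Aion needs less expression, and 20×UAS can push it high enough to impair baseline nociception. He should compare unlit, dark-reared, retinal-fed offspring with parental and no-retinal controls. If they roll less, he should exclude light leaks and rebuild in 5×UAS without Syn21, which is the better starting point. Evidence is limited to one circuit, so the new line needs the same check. Stronger expression is warranted only when baseline is normal and silencing falls short.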